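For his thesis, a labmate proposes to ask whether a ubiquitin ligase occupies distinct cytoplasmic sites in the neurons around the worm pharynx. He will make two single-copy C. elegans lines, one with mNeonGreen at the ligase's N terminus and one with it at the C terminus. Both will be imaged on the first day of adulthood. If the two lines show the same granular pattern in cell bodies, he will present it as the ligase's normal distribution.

The two lines could agree and both mislead him, because they share a tag that forms foci in some worm neuronal cell bodies without any partner. Switching ends doesn't test for that. Nor does using one copy, which gives fainter foci than overexpression but still gives them.

His effort would be better spent making one of the lines with monomeric EYFP at similar expression, with the A206K change confirmed. Unattached, that protein is diffuse in these neurons even when abundant. Granules seen with it cannot depend on mNeonGreen. Granules seen only with mNeonGreen might be false, or might be real acidic compartments that quench EYFP, and immunostaining the untagged ligase would tell him which.

He should also compare any mNeonGreen fusion with the bare tag over many cells, keeping promoter, expression, neurons and age alike. Matching foci would raise suspicion without closing the case.

I recommend that he revise the constructs, and claim a granular distribution only if monomeric EYFP or immunostaining shows it too.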